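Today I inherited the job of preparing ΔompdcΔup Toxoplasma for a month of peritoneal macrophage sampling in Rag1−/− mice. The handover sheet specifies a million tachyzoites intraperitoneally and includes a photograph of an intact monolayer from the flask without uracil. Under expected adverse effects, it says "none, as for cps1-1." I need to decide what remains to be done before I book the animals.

That photograph cannot tell me whether traces of uracil permit growth without reversion. I will wash both strains, titrate uracil twofold from 0.25 to 512 µM alongside a zero control, and count parasites per vacuole at 32 hours. I expect growth to start around 1 µM for ours and 32 µM for cps1-1. At this dose, I should anticipate roughly tenfold expansion and deaths in weeks two to three. A month therefore calls for the more stringent strain, piloted with humane endpoints because no threshold is proven safe.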